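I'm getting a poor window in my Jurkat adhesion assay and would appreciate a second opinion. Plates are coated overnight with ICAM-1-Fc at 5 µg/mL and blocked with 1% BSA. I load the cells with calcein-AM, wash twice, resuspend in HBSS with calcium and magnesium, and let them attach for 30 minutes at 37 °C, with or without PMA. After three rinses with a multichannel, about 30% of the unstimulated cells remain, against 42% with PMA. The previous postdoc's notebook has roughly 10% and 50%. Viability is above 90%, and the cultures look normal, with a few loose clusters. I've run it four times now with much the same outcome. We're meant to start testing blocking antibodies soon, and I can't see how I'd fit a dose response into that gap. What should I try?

Your main loss is the high unstimulated binding, and my first bet is that the Jurkats are already partly activated or have drifted in culture. Nonspecific sticking and washing come next.

Run one plate with and without PMA, comparing BSA-only wells, ICAM-1-Fc at 0.5, 1, 2.5 and 5 µg/mL, and 5 µg/mL plus a known LFA-1 blocker such as TS1/18.

- If the background needs ICAM-1 and is blocked, it is real LFA-1 binding. Thaw an early vial, keep cultures below about 1 million/mL, spin gently and rest the cells for 30 minutes after labeling. Choose the coating with the best window, since lower densities often favor stimulated cells.
- If BSA-only wells are also high, try fresh, heat-denatured BSA and check that your plate type matches the postdoc's.
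- If background persists everywhere or replicates scatter, read after each of five rinses to find the best separation. Alternatively, fill, seal and invert the plate for 15 minutes to let unbound cells fall away.

Use a fresh PMA aliquot at about 50 ng/mL too, since your stimulated value is slightly low. Include 1 mM manganese in calcium-free HEPES saline as a positive control. It activates LFA-1 directly and is a good fallback stimulus for testing blockers. I'd want a reproducible threefold window before starting the dose responses.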